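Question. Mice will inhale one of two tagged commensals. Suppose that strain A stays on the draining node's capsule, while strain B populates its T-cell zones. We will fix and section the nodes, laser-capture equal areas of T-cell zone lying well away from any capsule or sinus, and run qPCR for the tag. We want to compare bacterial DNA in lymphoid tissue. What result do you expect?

Model answer. PCR detects dead bacteria too, but the question asks only about DNA.

An extract is being used to say what lies within a structure, and extracts can include things stuck to its outside, as when loose pigment accompanies a purified photosynthetic complex and is taken for a component. This requires the outside material to reach the tube. It does so in whole-node homogenates, where bacteria on the capsule and lymphatics can yield hundreds of colonies, and entry has to be established by compartment counts in stained sections.

These samples contain neither capsule nor attached vessels, so strain A's location is never collected. Expect A to read at or near background and B to read higher, given enough captured tissue. Run the qPCR with its ordinary standards and blanks, and report copies per area as bacterial DNA in the T-cell zone.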